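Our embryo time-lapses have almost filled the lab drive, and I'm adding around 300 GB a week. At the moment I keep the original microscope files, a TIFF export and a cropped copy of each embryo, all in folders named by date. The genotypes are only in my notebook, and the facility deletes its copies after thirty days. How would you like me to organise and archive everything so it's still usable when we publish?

Keep the original microscope files as your permanent record, in two separate places, with a spreadsheet linking each embryo to its genotype. TIFFs and crops can then be temporary working copies.

1. This week, copy anything nearing the facility's deadline and scan the relevant notebook pages, since they're your only key to the data.

2. Ask IT for backed-up research storage and an archive tier. You're generating about 15 TB a year, although keeping only originals should roughly halve that. If there's a wait, two large external drives holding identical copies in different buildings will do.

3. Give each session an ID, such as 20250314_01, and each embryo a suffix, such as e03. Keep your date folders, with raw, working and results subfolders. Make originals read-only and don't rename them, because multi-file formats can break.

4. Make one shared spreadsheet row per embryo, recording ID, strain, full genotype, treatment, temperature, channels, voxel size, time interval, file location, notebook page and any reason for exclusion. Put a CSV copy in each session folder. Start with new recordings, then backfill those likely to reach the paper.

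5. Transfer data on the day of imaging, verify it with checksums using a tool such as rclone, and test a restore every few months.

6. Save crop coordinates as Fiji ROIs, along with the export macro. Once both copies of the originals are verified and open correctly through Bio-Formats, delete the full TIFF exports. Keep crops you can't reproduce exactly or that your tracking depends on, and always back up manual annotations.

If the originals are mostly empty field, tighten the acquisition region, which may be your biggest saving. For working copies, use losslessly compressed OME-TIFF, or OME-Zarr if they're too large to load comfortably.

As you make figures, list the embryo IDs behind each panel. At publication, you can then deposit those recordings and their spreadsheet rows in the BioImage Archive.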